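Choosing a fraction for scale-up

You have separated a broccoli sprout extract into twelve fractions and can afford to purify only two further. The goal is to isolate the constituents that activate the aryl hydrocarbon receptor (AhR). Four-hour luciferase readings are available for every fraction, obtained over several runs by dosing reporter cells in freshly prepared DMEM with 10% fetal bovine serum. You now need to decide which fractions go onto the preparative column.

Retest the fractions in phosphate-buffered saline (PBS), and the leaders in pure adult human serum, before committing material. DMEM can itself stimulate an AhR reporter some two hundredfold or more over PBS, and darkness does not prevent this. Fetal serum curbs that stimulation by a different amount each run. Your apparent winners may simply have been tested on a low-background day.

Rinse off the growth medium and apply 100 µL per well of each fraction in warm calcium- and magnesium-free PBS, using 96-well plates and non-toxic doses below saturation. Include solvent-matched vehicle and a known agonist, all in triplicate, with and without the antagonist CH-223191 at 10 µM. After four hours at 37°C, verify attachment and lyse. Normalize to Renilla or check viability separately, then divide by the same fluid's vehicle mean.

Advance strong, antagonist-sensitive fractions that also induce CYP1A1 mRNA. Serum can overturn the PBS order, in which case consider taking the leader from each. Fine rankings are unvalidated and backgrounds may differ between laboratories, so repeat the finalists and their vehicle controls on separate days.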